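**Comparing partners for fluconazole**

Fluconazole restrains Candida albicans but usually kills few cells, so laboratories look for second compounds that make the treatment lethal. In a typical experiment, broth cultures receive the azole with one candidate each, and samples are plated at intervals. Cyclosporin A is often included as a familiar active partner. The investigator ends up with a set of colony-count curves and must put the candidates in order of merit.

Base the order on viable counts at 72 h. Stopping at 48 h and comparing kill rates with cyclosporin A rewards speed, which does not predict whether killing lasts. Cyclosporin cultures can decline sharply and then regrow, whereas a partner with similar early activity, such as brefeldin A, can hold counts at the detection limit.

Inoculate at about 10⁵ CFU/ml, with untreated and single-drug controls. Sample at 0, 24, 48 and 72 h, including cultures that seem cleared. Spread washed cells on drug-free agar, using 100 µl undiluted for a limit of 10 CFU/ml and a wide dilution series to capture recovery. Then calculate:

Net kill = log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h)

Rebound = log₁₀(CFU at 72 h) − log₁₀(lowest CFU)

Rank by net kill, taking three logs as fungicidal, and judge rebound against replicate variation. Candidates below detection share a rank, although their cultures are not necessarily sterile. Evidence for these patterns is confined to rich medium and single doses, so run both reference partners under your own conditions.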